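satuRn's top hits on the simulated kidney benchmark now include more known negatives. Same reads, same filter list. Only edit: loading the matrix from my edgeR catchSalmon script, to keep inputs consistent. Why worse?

Most likely your edgeR script divides each transcript's counts by its overdispersion, and satuRn is now receiving those divided counts. That suits edgeR but can push false positives up satuRn's ranking. catchSalmon itself returns undivided counts, so look for a subsequent division by annotation$Overdispersion.

Compare the old and new matrices by transcript and sample name, and inspect their ratio.

1. A constant ratio within each row, matching the overdispersion, confirms the division. satuRn models each transcript's share of its gene total, and unequal divisors distort that share, which may explain the damage. If three isoforms go from 40:40:20 to 10:70:20, the third is a true negative. Divide the first by ten, and the third appears to fall from 31% to 22%. Look for the new false positives in genes where other isoforms really change. Export the matrix before dividing.

2. Ratios that track effective length suggest that your old import used scaledTPM or dtuScaledTPM, whereas the new one supplies read counts. Those proportions may no longer match a truth defined on TPM. Restore tximport with txOut=TRUE and the original countsFromAbundance setting.

3. If values match by name but not position, realign the matrix with your sample and transcript tables.

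Division may not hurt on every dataset, so rerun with the undivided and old matrices to confirm that the ranking recovers, using the same p-value column, since raw and empirical values differ. For a fair benchmark, share the Salmon output and filter list, but give each method its recommended input: undivided counts for satuRn, and divided counts for edgeR, limma and DEXSeq.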